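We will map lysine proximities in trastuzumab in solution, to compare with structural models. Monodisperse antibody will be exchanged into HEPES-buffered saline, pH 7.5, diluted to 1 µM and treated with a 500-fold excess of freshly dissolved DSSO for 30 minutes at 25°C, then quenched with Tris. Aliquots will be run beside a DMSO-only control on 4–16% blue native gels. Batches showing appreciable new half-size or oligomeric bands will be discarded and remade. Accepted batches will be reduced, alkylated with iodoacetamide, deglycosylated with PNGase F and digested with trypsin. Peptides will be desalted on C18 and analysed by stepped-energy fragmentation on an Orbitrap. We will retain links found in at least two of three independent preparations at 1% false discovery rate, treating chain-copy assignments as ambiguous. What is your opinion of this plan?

A cross-linked peptide pair shows that two reactive residues were joined, but not whether they belonged to the same antibody molecule. Links between antibodies could therefore masquerade as internal contacts. At 1 µM, however, molecules are on average roughly 100 nm apart, so a tethered reagent is much more likely to meet a nearby lysine or hydrolyse. Any appreciable covalent dimer would also migrate separately on the blue native gel and cause the batch to be rejected.

The gel has limits worth weighing. Trastuzumab is basic, but bound Coomassie supplies the negative charge needed for migration, and lysine modification should shift the monomer far less than dimerisation would. An antibody that had not reacted at all would also give a clean monomer band. That would matter if the gel were being used to prove cross-linking, but here it only screens for fragments and oligomers. A failed reaction would be exposed by the scarcity of DSSO-modified peptides in the spectra.

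Excessive modification could distort the protein. The reagent is at 0.5 mM, roughly five or six times the lysine concentration, and competes with hydrolysis in an amine-free buffer, so these conditions are moderate. Some long links may still appear because the Fab arms move about the hinge and DSSO can trap brief encounters. Such links can reflect real solution flexibility rather than an incorrect model.

Other species could imitate links during analysis. Hydrolysed or Tris-quenched reagent attached at one end has a distinct mass, while cleavage of DSSO gives characteristic fragment pairs that help identify both peptides of a true link. Reduction removes disulfide-joined peptides, and deglycosylation simplifies the Fc region. Sequence cannot generally distinguish the two identical copies of each chain, but that ambiguity is already accepted.

None of these risks seems large enough to justify a change. The plan should go ahead as written, with fairly high confidence that the retained links will mainly report proximities within individual antibody molecules.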